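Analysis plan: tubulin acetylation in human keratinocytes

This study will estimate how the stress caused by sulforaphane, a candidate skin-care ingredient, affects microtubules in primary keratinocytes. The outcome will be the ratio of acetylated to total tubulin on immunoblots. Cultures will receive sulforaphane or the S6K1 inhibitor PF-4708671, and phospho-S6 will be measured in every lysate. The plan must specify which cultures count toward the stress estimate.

The natural first choice is to pool every culture with reduced phospho-S6, but that could average opposing effects. Both compounds suppress it, yet PF-4708671 increases S6K1 Thr389 phosphorylation and decreases acetylation in unstressed PC3 cells, while sulforaphane does the converse in mouse fibroblasts. For keratinocytes, we will assume neither stress mimicry nor preservation of S6K1's non-catalytic functions. Treatments will run concurrently against matched vehicles, and divergent acetylation with shared phospho-S6 suppression will rule out substitution. The primary estimate will use only the sulforaphane cultures and their controls.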